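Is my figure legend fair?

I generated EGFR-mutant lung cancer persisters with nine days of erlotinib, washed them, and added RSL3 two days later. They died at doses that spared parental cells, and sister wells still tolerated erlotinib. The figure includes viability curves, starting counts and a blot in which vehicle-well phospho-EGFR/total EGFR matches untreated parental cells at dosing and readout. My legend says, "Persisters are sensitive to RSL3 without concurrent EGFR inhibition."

Yes, keep it. That wording becomes a problem when it rests only on a medium change, because a kinase can remain suppressed after washing and turn an apparent single treatment into a combination. Your blot shows EGFR itself phosphorylated at the untreated level at both ends of the assay, so that concern does not apply. The sister wells also show that the cells were still tolerant. Normalise each population to its own vehicle wells, fit the curves as usual, and give the two-day interval in your methods.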